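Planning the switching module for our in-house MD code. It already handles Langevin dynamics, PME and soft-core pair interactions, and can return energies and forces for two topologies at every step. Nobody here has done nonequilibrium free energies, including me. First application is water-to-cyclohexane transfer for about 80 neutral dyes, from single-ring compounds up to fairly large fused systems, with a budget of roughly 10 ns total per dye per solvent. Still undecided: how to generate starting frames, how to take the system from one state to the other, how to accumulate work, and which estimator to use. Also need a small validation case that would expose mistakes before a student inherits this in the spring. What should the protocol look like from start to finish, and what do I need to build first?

Use bidirectional switching between coupled and decoupled dye in each solvent, analyzed with the Bennett acceptance ratio (BAR). Build the work accumulator and a flexible coupling schedule first, including a fixed-lambda mode for reference calculations.

1. Generate frames at 298 K and 1 bar. Equilibrate the coupled dye for 0.5 ns, then save 50 frames over 2 ns. For decoupled frames, place vacuum dye conformers randomly into neat-solvent snapshots, which all dyes can share.

2. Switch only dye-solvent interactions, checking that PME preserves intramolecular electrostatics. Insert soft-core Lennard-Jones first (alpha 0.5), then charges, and reverse this exactly for removal.

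3. Allow for cavity growth, because uniform coupling can trap solvent inside large dyes. Your two-topology code suits enveloping distribution sampling (EDS), keeping soft cores on sterics and charges:

   U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

   From each end state's mean μ and standard deviation σ of U_B−U_A (check that singular overlaps don't dominate), set E = (1−λ)μ_A + λμ_B and initially s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s strengthens coupling when solvent lingers, expelling it earlier. Count the changing E in the work and add μ_B to the A-to-B estimate. Alternatively, a repulsive ellipsoid grown from the center, then removed once sterics are on, clears the space. Include its work.

4. Start with 50 switches each way of 75 ps, spending about three quarters on sterics (with EDS, ramp one lambda linearly). That brings you to 10 ns.

5. At every step, add U(new lambda) minus U(old lambda) at fixed coordinates in double precision, then propagate. Evaluate the actual soft-core potential, since linearly mixing end-state energies won't reproduce it. Total energy change is not work, because it includes thermostat heat.

6. Bootstrap BAR and plot forward against negated reverse work. Transfer free energy is solvation in cyclohexane minus solvation in water. Flag poor overlap or errors above 1 kJ/mol.

Validate in stages. Constant lambda must give zero work. Changing a one-dimensional harmonic spring constant fourfold upward must give kT ln 2 at any switching speed, given enough samples. Then match methane and methanol hydration against an established code with identical parameters and dispersion corrections, to about 0.5 kJ/mol. Leave these as the student's regression tests.

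Before production, pilot your largest dye in both solvents, because small molecules won't reveal trapping. EDS may gain little at 75 ps or in cyclohexane, so keep it only if it lowers dissipation. If overlap stays poor, spend that dye's budget on about 20 equilibrium windows with MBAR, borrowing time from the small dyes.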